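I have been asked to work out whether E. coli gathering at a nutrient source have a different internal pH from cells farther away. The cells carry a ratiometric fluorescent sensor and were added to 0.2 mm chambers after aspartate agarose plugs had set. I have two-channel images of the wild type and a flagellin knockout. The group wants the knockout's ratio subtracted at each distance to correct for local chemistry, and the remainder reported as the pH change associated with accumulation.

That subtraction assumes there are knockout cells beside the plug. I should expect almost none there, then a rise to a plateau. Loading probably leaves a stagnant film of cell-free liquid on the gel. With t = w²/(2D), a film of, say, 50 µm takes nearly two hours to cross at 0.2 µm²/s, but seconds at a swimmer's few hundred. I could end up subtracting a background ratio and calling it physiology.

So I need to establish where the cells are before interpreting pH.

1. I will request swimming controls carrying the sensor: wild type with buffer plugs, and a mutant lacking the aspartate receptor Tar with aspartate plugs. Both should reach the edge without piling up. The mutant also covers aspartate metabolism.
2. I will trace the gel itself as zero, because starting at the first cells would hide any gap.
3. I need matched images, at about 20 minutes, from opposite sides of four independent plugs per condition.
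4. I will measure density in 10 µm bands following the edge and scale each curve to its distant plateau.
5. I will take the knockout's half-plateau distance as our gap width, since there is no established value to borrow.
6. I will divide wild-type density by the swimming controls to locate the accumulation. After discarding bands with too few cells, I will convert ratios to pH and compare wild type with the Tar mutant at equal distances. The knockout says nothing about places it never reached.

This gap is known from just one chamber design, and its cause is only proposed. I will therefore load knockouts and inert cell-sized beads around buffer plugs. Both should leave a gap at once, and swimmers should enter it. If swimmers stay out too, I will look for a gel skirt or a tracing error. If it widens, I will look for flow.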